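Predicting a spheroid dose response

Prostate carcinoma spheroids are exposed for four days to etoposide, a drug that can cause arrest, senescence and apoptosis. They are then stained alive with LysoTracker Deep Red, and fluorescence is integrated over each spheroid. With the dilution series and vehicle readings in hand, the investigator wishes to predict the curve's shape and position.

Most people first sketch a bell, rising with senescence and collapsing with death. However, the dye labels the viable outer layers, and arrested spheroids lose more in relative size than they gain in brightness. Draw a decline from 100% of vehicle that follows ATP and begins where growth slows, potentially severalfold below lethal doses. Use one sigmoid when arrest and killing overlap, and two downward steps when they separate. Evidence is limited to few cell lines and brief treatments, so verify the curve by measuring ATP in the imaged wells.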